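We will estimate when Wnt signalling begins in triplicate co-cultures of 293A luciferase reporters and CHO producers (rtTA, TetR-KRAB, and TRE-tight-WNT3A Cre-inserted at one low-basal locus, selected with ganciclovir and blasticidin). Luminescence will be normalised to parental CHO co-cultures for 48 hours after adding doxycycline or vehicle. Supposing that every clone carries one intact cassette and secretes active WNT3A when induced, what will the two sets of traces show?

Each trace will be read as fold activity over parental co-cultures at the same time point, so a value of one means no signalling attributable to the cassette. The vehicle trace could rise if uninduced producers leaked enough WNT3A to stimulate the reporters. Here, however, TRE-tight has little basal activity, the single copy sits at a low-basal locus, and TetR-KRAB actively represses it in the absence of doxycycline. Any residual expression should be too low to move the reporter appreciably, so vehicle will serve as the off state.

Doxycycline releases TetR-KRAB and allows rtTA to activate transcription. WNT3A must then be made, lipid-modified and secreted, after which neighbouring reporters must accumulate β-catenin and synthesise luciferase. Production and response should each take a few hours. We will define onset as the first time point at which the induced triplicates rise above vehicle by more than replicate variation and remain there. This measures the whole delay from doxycycline addition to reporter output, with receptor activation occurring somewhat earlier.

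We therefore expect the vehicle traces to stay flat, close to one, throughout the 48 hours. The doxycycline traces should overlap them initially, separate at roughly 6 to 12 hours, and climb to many times baseline by 24 to 48 hours, possibly levelling off late. Because the clones share one insertion site, their timing and amplitude should be broadly similar.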